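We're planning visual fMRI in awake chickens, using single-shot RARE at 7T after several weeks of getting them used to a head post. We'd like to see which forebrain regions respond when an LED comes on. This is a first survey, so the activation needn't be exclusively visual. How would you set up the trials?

Most people would start with the LED alone and allow no drinking. Habituated pigeons, however, can seem to snooze that way, and drinking hardly changes their head motion or image quality with your sequence and field strength. Whether either point carries over to chickens is unproven, so film your birds' eyes first. If they doze, take the pigeon recipe as your starting point, with ethical approval for chickens: no water overnight, then 0.2 ml during each light. Check eye opening, head movement and temporal signal-to-noise. If all three are satisfactory, continue and present the results as light plus water.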